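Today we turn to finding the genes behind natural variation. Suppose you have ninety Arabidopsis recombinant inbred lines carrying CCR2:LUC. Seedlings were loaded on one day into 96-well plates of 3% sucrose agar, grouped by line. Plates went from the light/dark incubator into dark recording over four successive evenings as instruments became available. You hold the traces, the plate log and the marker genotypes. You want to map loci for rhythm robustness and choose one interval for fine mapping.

Most people would average each line's fitted relative amplitude errors, or RAEs, and launch the genome scan. But consider what that phenotype contains. Some lines spent three more light/dark cycles in the wells than others. Such cycles can progressively damp the subsequent rhythm, spread the periods and push phase back about an hour each. By the last evening, perhaps a quarter of seedlings will be unfittable. This variation can bury real loci, or create a misleading peak where an allele happens to be common in the late plates.

So begin with the traces. Fit them all by FFT nonlinear least squares over an equivalent window of three cycles or longer. Record second-peak phase and the standard deviation of period.

Next, bring back the missing seedlings. Tabulate each line's percentage of failures, give every failure an RAE of 1, and compute (sum of fitted RAEs + number of failures) / total seedlings. The higher the value, the weaker the line. Without this step, you discard the very plants that may carry weak-clock alleles.

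Now open the plate log and plot those measures, along with damping, against days in the wells. A trend is a warning. Including waiting time as a covariate gives a provisional scan, but each line experienced only one wait, so you cannot tell how it would otherwise have behaved.

Before fine mapping, record again, and this is the step that matters most. Stagger sowing, spread each line across runs, and finish entrainment on growth plates. Transfer at about six days, near the end of the light period, and record from that dusk. If a wait is unavoidable, pilot zero to three cycles with age-matched controls, impose the shortest feasible wait on every line, and add plants to offset failures.

That pilot also tests an effect whose cause is unknown and whose evidence comes from one laboratory. Then map the inclusive mean, and pursue an interval that holds up under matched handling.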